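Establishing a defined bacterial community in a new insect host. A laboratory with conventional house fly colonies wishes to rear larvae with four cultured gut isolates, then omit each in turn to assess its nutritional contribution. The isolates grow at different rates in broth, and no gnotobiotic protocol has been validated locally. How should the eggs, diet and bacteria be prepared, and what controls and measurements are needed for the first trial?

The first trial should compare germ-free larvae, the full community and conventional microbes on one sterile diet. Omissions become interpretable once that diet supports good development with the four isolates and poorer development without them.

- Collect eggs within two to three hours of laying and separate the clumps with a wet brush. Start with about 0.5% sodium hypochlorite for two to three minutes, a brief 70% ethanol rinse and three sterile water rinses. Hatch on moist sterile filter paper, adjusting exposure against the hatch of untreated eggs.
- Autoclave the colony diet, at roughly 65 to 70% moisture, in vented jars. Allow about 2 g per larva and 25 newly hatched larvae per jar, at 27°C. Test both normal and reduced yeast or milk powder, since rich food can hide bacterial contributions.
- Grow each isolate separately to early stationary phase, staggering the starts. Wash in saline and add about a million CFU of each per gram, using a separate OD-to-CFU calibration for each isolate.

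Use five jars per treatment, repeated over three egg batches, with the jar as the replicate. Give the conventional group sterilized eggs plus a slurry of colony medium, which shows whether egg treatment or autoclaving is harmful. Include untreated eggs on ordinary diet as a benchmark.

Record larval mass on day four, time to pupariation, pupal mass and emergence. Count each isolate in diet and washed larvae on day one and in the third instar, having first established how to distinguish them by selective plating or qPCR. Broth growth predicts persistence poorly, so lower an isolate's dose only if it excludes others in the diet. Check germ-free jars by culture and 16S PCR on larvae, allowing for dead bacterial DNA from food.

For the omissions, hold each remaining isolate's dose constant and recount them, because removing one can shift the others. Rescue by heat-killed cells or a specific nutrient would then support a nutritional role.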